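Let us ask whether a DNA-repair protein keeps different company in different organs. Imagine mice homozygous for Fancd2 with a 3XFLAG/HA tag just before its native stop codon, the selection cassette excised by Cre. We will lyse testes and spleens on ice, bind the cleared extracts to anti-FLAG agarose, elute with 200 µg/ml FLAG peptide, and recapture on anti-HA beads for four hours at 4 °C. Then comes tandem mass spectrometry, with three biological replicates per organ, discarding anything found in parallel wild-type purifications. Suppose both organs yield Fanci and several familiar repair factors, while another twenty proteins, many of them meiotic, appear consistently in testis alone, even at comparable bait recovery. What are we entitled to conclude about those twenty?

Let's walk through what touches the protein, beginning with the tag. It could disturb Fancd2, but we have native regulation, no cassette, and recovery of Fanci and familiar partners. Both organs carry the same tag, so it is unlikely to manufacture twenty testis-only associations.

Next come the agarose, antibodies and peptide. Sticky testis proteins should also appear in wild-type testis purifications and be discarded. Ordinary FLAG peptide elutes 3XFLAG less efficiently than the triple peptide, and four hours of recapture loses weak partners. With comparable bait recovery, however, those losses should shorten both lists without creating the difference.

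Finally, lysis mixes compartments and can leave DNA fragments bridging proteins. Clearing and two captures reduce that contribution, though a few hits could remain this way. Nuclease treatment would identify the DNA-dependent ones.

We can conclude that these twenty reproducibly co-purify with Fancd2 from testis and are undetected in the spleen purifications, making them good candidate testis partners. Fancd2 does appear to keep different company, most simply because testis contains meiotic cells expressing proteins that spleen lacks. We haven't shown direct binding, a single shared complex, or a change in Fancd2's own binding preferences.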